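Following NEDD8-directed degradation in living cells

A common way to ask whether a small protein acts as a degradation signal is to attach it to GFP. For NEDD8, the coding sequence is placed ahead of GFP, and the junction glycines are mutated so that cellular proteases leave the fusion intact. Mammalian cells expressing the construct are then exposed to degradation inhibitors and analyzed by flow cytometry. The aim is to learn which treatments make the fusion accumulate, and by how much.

Always separate the two domains with a spacer. Joined directly, they form a protein that is nearly dark in mammalian cells, so the cytometer misses most of its accumulation. Eight residues can restore fluorescence while leaving degradation rapid. The darkness probably reflects poor folding or chromophore maturation, although this is unproven. Brightness in bacteria offers no assurance.

Because an unstable reporter also looks dim, test the construct under forced accumulation. Treat the intended cells with the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours. Analyze treated and untreated samples by both flow cytometry and a GFP blot within its linear range. Divide the gain in mean fluorescence by the gain in band intensity, and do the same for a known fluorescent, destabilized GFP on that blot. A severalfold deficit calls for another spacer or for blotting as the readout.

Finally, confirm rapid turnover by cycloheximide chase, and blot any sample that appears unresponsive by flow. Evidence for the spacer is limited to EGFP in one mouse line, so each new system needs this calibration.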